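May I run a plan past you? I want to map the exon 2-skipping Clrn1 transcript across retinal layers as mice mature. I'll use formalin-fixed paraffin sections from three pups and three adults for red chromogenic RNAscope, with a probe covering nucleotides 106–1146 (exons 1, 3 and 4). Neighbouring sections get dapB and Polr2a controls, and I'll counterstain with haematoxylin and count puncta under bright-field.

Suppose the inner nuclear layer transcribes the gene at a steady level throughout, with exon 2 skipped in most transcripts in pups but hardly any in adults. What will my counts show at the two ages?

An RNAscope probe of that length is a pool of roughly twenty oligonucleotide pairs, each recognizing about 50 bases, and only a few pairs need to bind to give a dot. So which transcripts offer those sites? The skipped form has exons 1, 3 and 4, but so does the form that retains exon 2. Including that exon would cost you at most a pair spanning the exon 1–3 junction, and the rest would bind as usual. Either molecule gives one dot.

Might some dots come from unrelated RNA or sticky tissue? Amplification requires two probes to land side by side, which makes that uncommon, and dapB will reveal general background. That shouldn't alter the comparison. But clean dapB and strong Polr2a can't tell you which Clrn1 isoform you are seeing.

With steady transcription, then, and assuming similar stability of the two forms, your inner nuclear layer counts per cell will be about the same in pups and adults. You would be measuring total Clrn1, and could wrongly conclude that the skipped transcript persists when it has nearly disappeared.

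I'd switch to BaseScope with a probe across the exon 1–3 junction, and put an exon 2 inclusion probe on neighbouring sections. The skipping signal should then fall with age as the inclusion signal rises. RT-PCR with primers in exons 1 and 3 would be a quick way to check the switch before ordering probes.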